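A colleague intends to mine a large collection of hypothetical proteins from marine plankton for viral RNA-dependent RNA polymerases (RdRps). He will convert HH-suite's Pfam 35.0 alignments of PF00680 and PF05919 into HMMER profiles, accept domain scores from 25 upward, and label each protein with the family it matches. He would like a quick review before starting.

The labelling step needs changing. Under these settings, reverse transcriptase (RT)-like proteins make up most hits, and his list could be an order of magnitude too large. He should draw a tree from each alignment and build separate profiles from the group containing named RdRps and the RT group containing maturases and group II intron proteins. Every hit should then be scored against both. This filter has seen real use, although it hasn't been benchmarked against tighter cutoffs. I recommend proceeding, with only the hits that favour RdRp kept as candidates.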